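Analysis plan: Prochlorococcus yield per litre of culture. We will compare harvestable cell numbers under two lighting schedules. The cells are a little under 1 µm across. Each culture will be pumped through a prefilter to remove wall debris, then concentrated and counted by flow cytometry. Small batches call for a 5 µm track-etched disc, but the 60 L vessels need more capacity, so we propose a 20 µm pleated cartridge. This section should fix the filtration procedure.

We will amend the proposal to 35 µm pleated polypropylene. Cartridges rated at 20 µm, pleated or spun-bonded, lose a third to a half of cultured Synechococcus, a similarly tiny cell, whereas the 35 µm grade and the 5 µm membrane recover nearly all of it. Prochlorococcus may be affected too, which would understate our yields. We will therefore pump counted culture through the complete system at working flow and volume, three times per prefilter, and divide cells finally recovered by cells supplied. We will adopt the cartridge only if it roughly matches the disc.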